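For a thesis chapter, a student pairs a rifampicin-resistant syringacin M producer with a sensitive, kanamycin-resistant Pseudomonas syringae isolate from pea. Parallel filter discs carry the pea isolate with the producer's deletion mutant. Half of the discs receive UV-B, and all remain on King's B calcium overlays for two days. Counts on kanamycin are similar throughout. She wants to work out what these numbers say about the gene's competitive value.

Each colony on kanamycin traces back to a cell that survived both its treatment and its neighbour. On a log10 scale, let growth alone give G, treatment subtract T, and bacteriocin subtract B. Mutant discs then yield G − T, and producer discs yield G − T − B. Subtraction gives:

B = log10(pea isolate CFU with mutant) − log10(pea isolate CFU with producer).

Her B is about zero. Yet B requires synthesis, escape from the producer and time to act. UV-B is aimed at synthesis, while escape is the probable bottleneck, so the gene could still be valuable.

Drying supplies the escape, and regrowth reveals the effect. She should grow new mixed discs for 16 hours at 28°C, then hold them off the agar for 4 hours at room temperature in a sealed chamber containing saturated MgCl₂. They then go, unrinsed, onto fresh calcium overlays at 28°C until hour 48.

Drying enlarges T as well, so B must come from equally dried mixtures, with undried pairs as controls. Support for this approach is limited to one strain pair. She should therefore confirm on spare discs that producers fall about 100-fold and rebound as the mutant does.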